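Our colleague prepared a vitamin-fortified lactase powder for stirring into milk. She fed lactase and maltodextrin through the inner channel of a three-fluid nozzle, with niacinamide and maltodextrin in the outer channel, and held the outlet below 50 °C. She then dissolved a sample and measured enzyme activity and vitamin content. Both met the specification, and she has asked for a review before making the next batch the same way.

The procedure is sound. Pairing an enzyme core with a small molecule outside causes trouble when that molecule is its substrate, which can apparently migrate into the still-wet center and react during drying. Such a pair calls for substrate inside and enzyme outside. Here the small molecule is niacinamide, on which lactase does not act, and lactose arrives only with the milk. Any mixing within the droplet therefore consumes nothing. Her activity and content assays answer the relevant questions, and she should repeat the batch with the same connections.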